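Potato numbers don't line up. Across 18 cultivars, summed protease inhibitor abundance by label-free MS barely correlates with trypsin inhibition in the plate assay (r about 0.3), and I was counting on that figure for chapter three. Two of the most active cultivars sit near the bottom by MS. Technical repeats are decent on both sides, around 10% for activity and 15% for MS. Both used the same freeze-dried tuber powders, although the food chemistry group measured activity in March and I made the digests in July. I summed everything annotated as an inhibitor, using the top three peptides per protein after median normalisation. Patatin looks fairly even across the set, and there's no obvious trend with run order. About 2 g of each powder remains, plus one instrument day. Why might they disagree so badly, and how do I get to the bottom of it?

My best bet is that your sum includes the wrong proteins. Many potato inhibitors target chymotrypsin, carboxypeptidases, or cysteine or aspartic proteases, so their abundance says little about trypsin inhibition. Regroup by known target, splitting up the Kunitz family, and replot only the trypsin inhibitors. Put both measurements on the same basis too: median-normalised MS approximates share of protein, whereas activity may be per gram of powder.

Next, MS may be undercounting. Cultivar variants can be missing from the database, and these disulfide-rich proteins resist digestion and can inhibit your trypsin. Inspect the two outliers. Individual missing peptides suggest variants, so requantify using peptides common to all cultivars. Excess missed cleavages suggest poor digestion.

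If reanalysis doesn't settle it, extract about 50 mg each of the outliers and four well-behaved cultivars, splitting each extract between activity and MS. Disagreement with March's activities points to storage or extraction differences. Compare your usual digest with thorough reduction and alkylation in 8 M urea, followed by dilution, Lys-C and trypsin. Those twelve runs should fit your instrument day.

Should the mismatch survive, reverse zymography can show which bands inhibit trypsin, giving chapter three a useful figure either way.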